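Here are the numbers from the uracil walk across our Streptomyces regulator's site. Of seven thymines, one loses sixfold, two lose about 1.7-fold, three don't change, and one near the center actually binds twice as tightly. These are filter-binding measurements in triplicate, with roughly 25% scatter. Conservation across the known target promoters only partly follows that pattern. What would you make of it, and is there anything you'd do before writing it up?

You have one strong candidate for a methyl contact, the sixfold position. The 1.7-fold losses are borderline with that scatter. The twofold gain is more likely real, and could reflect relief of a clash or easier bending at the center. Partial agreement with conservation is normal, since uracil tests only the methyl and promoters face other constraints.

Before writing, I'd repeat those three small effects to about six independent titrations, using freshly quantified and annealed duplexes with wild type alongside, and compare log Kd values. Confirm the sixfold loss and the gain by gel shift, because filter retention can vary between complexes.

At the strong position, compare C:G with 5-methyl-C:G, as rescue would strengthen the assignment. Do the same at any conserved thymine where uracil did little, since the complex may rearrange and compensate. Check for that with DNase I footprints of the T, U and methyl-C duplexes, free and bound. Report all seven as free energy changes with confidence intervals, leaving contact unresolved where an unchanged uracil Kd is your only evidence.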